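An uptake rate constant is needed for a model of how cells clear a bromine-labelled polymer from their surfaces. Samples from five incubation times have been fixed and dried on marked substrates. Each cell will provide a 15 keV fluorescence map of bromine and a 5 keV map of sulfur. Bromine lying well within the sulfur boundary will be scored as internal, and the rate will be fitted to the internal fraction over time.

Suppose the sulfur scan records radius R but leaves the dried cell contracted by a fraction s. Surface polymer mapped subsequently sits at R(1 − s), giving a false depth of R − R(1 − s) = sR. This inflates the internal fractions and can bias the rate. Substrate marks do not contract, so registration leaves sR untouched.

It follows that bromine must be mapped first, and sulfur last with minimal dwell. Contraction at 5 keV is not found everywhere, so estimate s from photographs bracketing the scans. If sR exceeds a beam width, score against the pre-exposure boundary.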